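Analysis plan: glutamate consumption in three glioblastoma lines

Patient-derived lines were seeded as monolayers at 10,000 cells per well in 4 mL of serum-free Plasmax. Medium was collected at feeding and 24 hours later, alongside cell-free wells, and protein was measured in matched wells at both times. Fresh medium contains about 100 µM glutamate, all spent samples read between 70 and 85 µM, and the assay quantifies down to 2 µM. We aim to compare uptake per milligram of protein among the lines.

The standard calculation divides the difference between fresh and spent medium by the incubation time. Its weakness is that it counts every hour, including any after the nutrient has run out. Established glioblastoma monolayers in this medium can remove the glutamate in roughly 3 hours, leaving about 21 hours with almost none. The next day's sample then reports how much was supplied, and the rate must come from the first hours instead.

That failure requires an exhausted medium. Our lightly seeded wells retain at least 70 µM, far above the assay floor, so glutamate remained available and we will use the standard calculation.

1. For each well, subtract its final concentration from the mean final concentration in cell-free wells. This allows for changes unrelated to the cells.
2. Divide that difference by 24 to obtain the fall in µM per hour.
3. Average the starting and final protein amounts to approximate the biomass present during the incubation.
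4. Calculate uptake in nmol per hour per mg as the hourly fall multiplied by 4 mL and divided by mean protein in mg.
5. Confirm that the fall clearly exceeds the scatter between repeat assay readings, since modest differences are sensitive to noise.
6. Average technical replicates within each independent culture, then compare lines using those culture averages. Report the differences with confidence intervals.

We will describe the results as mean uptake over 24 hours at this seeding density, and give the starting and final concentrations as the exposure range.

Reports of rapid clearance are mixed across laboratories, so anyone adapting this plan to denser wells or less medium should check a few samples from the first 3 hours. The present data need no additional time points.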